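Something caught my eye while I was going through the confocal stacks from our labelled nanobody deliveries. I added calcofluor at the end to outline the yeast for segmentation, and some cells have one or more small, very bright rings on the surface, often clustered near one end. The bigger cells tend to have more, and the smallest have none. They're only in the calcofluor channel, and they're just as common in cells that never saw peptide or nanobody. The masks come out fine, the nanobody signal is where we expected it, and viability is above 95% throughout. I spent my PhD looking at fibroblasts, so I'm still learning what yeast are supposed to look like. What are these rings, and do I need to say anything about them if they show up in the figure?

Those are bud scars, and they are entirely normal. Each time a daughter separates, the mother keeps a ring rich in chitin, which calcofluor stains strongly. Older, larger mothers therefore have several, while new daughters have only a faint birth scar. Clustering at one end reflects where successive buds formed: haploid S. cerevisiae typically bud beside the previous site, while diploids use both poles. You may also see a bright collar at the neck of budding cells.

One sentence in the legend is plenty: "Cell walls were stained with calcofluor white; bright rings are bud scars." There is no need for extra controls or to avoid those cells. If the rings dominate a maximum projection, a single middle slice gives a cleaner outline and shows the internal nanobody signal better.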